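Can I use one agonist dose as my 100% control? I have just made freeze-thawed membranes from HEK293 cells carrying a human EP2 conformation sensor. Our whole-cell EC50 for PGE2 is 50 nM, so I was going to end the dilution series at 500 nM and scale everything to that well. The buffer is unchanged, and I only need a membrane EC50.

Best answer: That quick curve could overstate potency, because your "100%" might be only 25 to 50% of the true maximum. Fragmenting cells often lowers prostanoid receptor affinity, even with an unamplified readout and unchanged buffer. Design around an EC50 10 to 30 times higher, meaning 0.5 to 1.5 µM. Use eight half-log points from 15 nM to 50 µM, provided it stays dissolved, and scale only to a demonstrated plateau. The evidence across labs is mixed, so put whole cells on the plate too and see how far yours shifts.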